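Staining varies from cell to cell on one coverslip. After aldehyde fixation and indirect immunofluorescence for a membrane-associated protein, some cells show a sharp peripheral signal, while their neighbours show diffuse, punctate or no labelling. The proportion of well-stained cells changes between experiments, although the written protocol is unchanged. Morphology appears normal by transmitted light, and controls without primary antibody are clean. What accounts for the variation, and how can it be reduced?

The likeliest cause is uneven fixation and permeabilization. Membrane-associated proteins are easily extracted or redistributed by detergent when incompletely fixed, while poorly permeabilized cells exclude antibody. Small differences in timing, temperature and reagent age then shift the proportions between experiments.

In order of likelihood, I would consider these causes:

1. The protein is being extracted or displaced. Use fresh, methanol-free 4% formaldehyde at 37°C for 15 minutes, added immediately after removing the medium. Replace Triton with 0.1% saponin, kept in all antibody and wash solutions, or limit 0.1% Triton to three to five minutes.
2. Antibody access is marginal. This is likely if blank cells also stain poorly for an abundant cytoplasmic protein. Permeabilize slightly longer, titrate the primary and incubate overnight at 4°C. If crosslinking masks the epitope, try methanol at minus 20°C for five minutes.
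3. The cells really differ. Cell contact, cell cycle and signalling can all alter expression or membrane recruitment. Standardize seeding density, passage range and time since feeding, and check whether peripheral staining follows cell contacts.
4. Coverslips are drying briefly or are unevenly covered. This usually gives patches or edge effects. Exchange solutions one coverslip at a time and incubate in a humid chamber.

The quickest test is to process sister coverslips from one plating four ways: your current protocol, fresh fixative with Triton, fresh fixative with saponin, and methanol. Co-stain for tubulin to check access, and score about 100 cells per condition at identical settings. If one treatment makes the pattern uniform, preparation was responsible. Even saponin can strip some proteins when present throughout, such as GRA5 in mature Toxoplasma cysts. Yours may not behave this way, but if all four stay patchy, try one 10-minute pulse of 0.01% saponin followed by detergent-free buffers, checking that access is still adequate. If the mixture persists with even tubulin staining, biological variation becomes more likely.

In that case, confirm it with a second antibody against another epitope or live imaging of a tagged version. Include a knockdown if possible, because a clean no-primary control does not establish the primary's specificity. Once a condition works, freeze single-use aliquots of fixative to keep it consistent.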